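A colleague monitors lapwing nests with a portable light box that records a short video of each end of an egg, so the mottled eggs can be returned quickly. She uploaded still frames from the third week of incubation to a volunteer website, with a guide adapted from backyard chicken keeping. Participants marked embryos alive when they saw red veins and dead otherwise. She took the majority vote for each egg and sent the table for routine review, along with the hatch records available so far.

The frames need rescoring. Although they come from video, they are still pictures of light passing through heavily marked shells, judged by beginners. Veins can be invisible in a thriving egg, particularly late in incubation. Majority voting cannot repair this, because every participant faces the same obstruction and errs toward death.

Replace the website question with: "At the rounded end, is the edge of the bright air space sharp, blurred, or impossible to judge?" Supply known examples of the same age. Read sharp as likely living and blurred as likely dead or infertile, since the edge deteriorates when the contents decompose. For split votes, examine the pointed end, where a solidly dark shadow with a definite edge supports life.

Use eggs that hatched to confirm that the air-space edge is dependable at this age. Its value in lapwings is unestablished, so also run a blind check on eggs whose status at filming is known, counting errors separately for the living and the dead. As an immediate check, look up whether any eggs voted dead later hatched.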